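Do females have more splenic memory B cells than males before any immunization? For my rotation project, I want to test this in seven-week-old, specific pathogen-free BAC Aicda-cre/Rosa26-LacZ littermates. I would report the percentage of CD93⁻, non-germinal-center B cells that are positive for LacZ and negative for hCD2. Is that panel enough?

**Best answer:** That percentage can't simply be read as memory. At this age, without immunization, the strain labels splenic T2 cells roughly as often as mature ones. Gating out CD93⁺ cells likely still leaves their labeled naive descendants.

Labs disagree on the extent of this, so measure LacZ in CD93⁺ T2 cells from about three of your mice. If the frequency approaches that in mature cells, count only labeled cells with separate evidence of memory. Try switched isotypes first, adding IgM⁺ non-marginal-zone cells with CD73, CD80 or PD-L2. Apply that definition to both sexes, even though it misses some memory cells.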